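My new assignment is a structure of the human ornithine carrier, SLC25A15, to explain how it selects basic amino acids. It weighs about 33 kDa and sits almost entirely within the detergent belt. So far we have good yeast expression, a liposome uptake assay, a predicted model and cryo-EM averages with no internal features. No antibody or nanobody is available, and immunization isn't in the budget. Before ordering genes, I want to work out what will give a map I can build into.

Most people would begin by putting BRIL in a loop and adding its Fab. That supplies mass, but even junctions modeled as continuous helices can bend, and aligning on the Fab then blurs the carrier. Rigidity matters most, so I'll look for an epitope to transplant.

1. I need a relative with the same fold and a nanobody bound chiefly to one short loop. Its function is irrelevant. Uncoupling protein 1 qualifies, through the loop between transmembrane helices 4 and 5.

2. I'll check that my equivalent loop is similar in length, poorly conserved among orthologs and tolerant of mutation. If it matters for function, I'll fall back on BRIL, as I would if the only available epitope spanned several loops.

3. I'll superpose the donor complex on my model and exchange the whole epitope-bearing segment, around 20 residues. The crossovers go where the backbones agree, with helical register preserved and no linkers, which would reintroduce movement.

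4. I'll examine surrounding positions, especially just beyond each end, and change those that contact the nanobody or brace the loop to recreate the donor's environment.

5. I'll make the nanobody recognizable to NabFab, the universal anti-nanobody Fab, by copying the Fab-contacting framework residues from TC-Nb4 while sparing the antigen contacts. That should take about six substitutions and a short amino-terminal trim.

6. I'll purify the chimera, starting with undecyl maltoside, and add the adapted nanobody, NabFab and the elbow-stiffening anti-Fab nanobody. I'll freeze only once all four coelute.

Success across the family is plausible but untested, so I'll compare expression and ornithine uptake with wild type. In the pilot map I'll look for side chains on the carrier's helices, because a sharp Fab says little about the attachment. Should we obtain even a coarse map with another fiducial, I'll compare overall conformations. The grafted loop stays out of any conclusions about native structure.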